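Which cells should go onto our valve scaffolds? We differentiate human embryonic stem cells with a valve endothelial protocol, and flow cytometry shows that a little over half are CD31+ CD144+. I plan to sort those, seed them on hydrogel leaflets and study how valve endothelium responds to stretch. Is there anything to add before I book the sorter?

Best answer: Add LEPR and CLDN5, because your gate also admits vascular endothelium, whose stretch response would blend into yours. From live CD144+ singlets, seed the LEPR+ CLDN5− cells, which are enriched for endocardium, including valve. Exclude the vascular CLDN5+ cells. Avoid selecting on NPR3, since it marks chamber endocardium and misses valve endothelium. Both new antibodies must bind extracellular epitopes, so confirm CLDN5 staining on unfixed vascular cells. Chamber cells will remain, and this sort has little validation, so pilot it on your line and check the fractions by qPCR.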